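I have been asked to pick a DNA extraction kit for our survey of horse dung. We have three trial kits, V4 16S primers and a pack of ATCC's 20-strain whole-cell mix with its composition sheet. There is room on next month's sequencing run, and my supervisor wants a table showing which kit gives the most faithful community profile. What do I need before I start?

First I must order a second whole-cell mock from another supplier, such as Zymo, and extract both in duplicate with every kit. A mock can miss its label for reasons peculiar to that product. Ours can give over 30% Bacillus against a nominal 6% even with good methods, so picking the closest match could reward poor Bacillus recovery. I will divide observed genus shares by copy-number-adjusted expectations, aiming for roughly threefold or better. If all kits badly skew one mock alike but recover the other, I will report both and rank only on the recovered one. Lots may differ, so I will check ours.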